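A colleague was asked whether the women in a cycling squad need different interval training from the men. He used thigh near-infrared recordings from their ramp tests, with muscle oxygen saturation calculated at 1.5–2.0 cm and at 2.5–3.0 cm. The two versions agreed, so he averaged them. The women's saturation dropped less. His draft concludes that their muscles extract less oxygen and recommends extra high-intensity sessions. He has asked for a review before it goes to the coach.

The recommendation should wait, because thicker thigh fat could produce this difference. Multi-distance measurements cancel thin absorbers such as pigment, but both pairs sample fat, whose saturation changes relatively little with exercise. They can agree while both understate the drop, even in lean cyclists.

Measure adipose thickness at every rider's probe site. For each pair, calculate the fall from light pedaling to exhaustion, plot it against thickness, and fit fall = a + b × thickness. Report b with its confidence interval. A negative slope supports dilution. Also compare total hemoglobin (HbT, oxygenated plus deoxygenated) using 100 × (HbT_long − HbT_short)/HbT_short. A positive value suggests hemoglobin-rich muscle beneath fat.

Then repeat the comparison between sexes with thickness and fitness in the model, and see whether the slope appears within each sex. If the women's and men's thicknesses barely overlap, these data cannot separate sex from fat. A flat slope in a small squad would also settle little. Until thickness is measured, fat's contribution is unknown and the recordings cannot justify different training.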